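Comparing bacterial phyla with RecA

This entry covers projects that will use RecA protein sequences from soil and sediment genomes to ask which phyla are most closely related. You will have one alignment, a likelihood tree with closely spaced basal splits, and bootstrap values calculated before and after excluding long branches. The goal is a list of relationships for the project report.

1. Confirm any unexpected clade outside RecA. Look for it in other genes where its members aren't especially slow, or in shared derived indels in other proteins, since these provide independent evidence.
2. Grant no exemption for high bootstraps after long-branch exclusion. Unexpected clusters of slow sequences pass that test in eukaryotic RPB1 trees, so allow for the same possibility in bacteria.
3. List corroborated clades as accepted, because slow sequences can be true relatives. Mark all other surprises as unresolved by RecA.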